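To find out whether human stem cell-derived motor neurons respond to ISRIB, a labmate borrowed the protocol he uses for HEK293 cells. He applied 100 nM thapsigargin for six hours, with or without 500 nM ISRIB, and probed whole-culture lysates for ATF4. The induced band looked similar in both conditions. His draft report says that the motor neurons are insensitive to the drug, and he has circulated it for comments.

The blot cannot support that claim. In rat cortical neurons, ISRIB can relieve part of the translational block with little loss of ATF4, although it suppresses ATF4 in HEK293 cells. The evidence is narrow and inconsistent between labs, so he must measure both outputs afresh in human motor neurons.

He should titrate thapsigargin, testing each dose alone, with ISRIB, and with 2 µM GSK2606414, alongside vehicle. That PERK inhibitor reveals whether ATF4 can be suppressed, while parallel HEK293 cells verify the ISRIB.

The decisive addition is a protein synthesis assay. Five hours into treatment, he should supply 50 µM homopropargylglycine in methionine-free medium for 30 minutes, then measure click fluorescence in MAP2-positive cells, with cycloheximide as the negative control. He should also score nuclear ATF4 above background by cell type at roughly 6 and 24 hours.

Reversal of each output equals (stressor − stressor with drug)/(stressor − vehicle). Recovering translation with persistent ATF4 would indicate a selective response. He should report insensitivity under these conditions only if verified drug shifts neither.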